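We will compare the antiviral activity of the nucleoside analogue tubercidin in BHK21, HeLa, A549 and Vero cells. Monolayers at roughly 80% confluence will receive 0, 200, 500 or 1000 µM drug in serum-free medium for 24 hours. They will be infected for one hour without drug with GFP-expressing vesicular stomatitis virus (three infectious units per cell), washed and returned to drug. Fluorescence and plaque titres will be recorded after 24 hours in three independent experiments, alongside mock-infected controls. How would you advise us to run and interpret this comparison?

Let's start with what the cells experience before any virus arrives. Tubercidin is an adenosine analogue that is phosphorylated by adenosine kinase, enters host nucleic acids and disrupts RNA and protein synthesis. It typically kills mammalian cells at roughly submicromolar to low micromolar concentrations. Our lowest dose is probably a hundredfold or more above that, and we apply it for 48 hours, beginning without serum.

Could host damage explain the whole result? VSV needs working cells, so it easily could. We should expect badly injured or detaching monolayers by infection, then little GFP and low titres at every dose. The drug-free hour won't rescue them, because the phosphorylated drug stays inside. Differences between lines could simply reflect how quickly they die, and mock-infected wells reveal that only if we treat them and assess viability.

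As planned, then, we would mostly measure toxicity and could not rank antiviral activity. We should first titrate uninfected cells from roughly 1 nM to 10 µM, using the same medium and 48-hour schedule, and measure ATP and cell counts. We then infect at tolerated doses and compare each line's half-maximal cytotoxic and antiviral concentrations. If titres fall only as cell health falls, we report no selective antiviral activity.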